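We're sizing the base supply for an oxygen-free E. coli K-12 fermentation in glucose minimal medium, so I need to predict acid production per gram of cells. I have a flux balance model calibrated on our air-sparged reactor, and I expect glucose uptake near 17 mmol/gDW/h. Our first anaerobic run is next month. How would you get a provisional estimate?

Most people would just shut off oxygen and solve, but that retains aerobic ATP maintenance and exaggerates acid per gram of cells. Fast aerobic growth fits a total near 70 mmol/gDW/h. Fermentation needs only about 20, largely independent of growth rate.

Along with closing oxygen, overwrite the non-growth-associated term with 20 mmol/gDW/h and the growth-associated term with approximately zero, keeping building-block ATP. Vary both to bracket your base demand. Not every lab finds this pattern, so verify it against acetate, formate and ethanol rates from your first run.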